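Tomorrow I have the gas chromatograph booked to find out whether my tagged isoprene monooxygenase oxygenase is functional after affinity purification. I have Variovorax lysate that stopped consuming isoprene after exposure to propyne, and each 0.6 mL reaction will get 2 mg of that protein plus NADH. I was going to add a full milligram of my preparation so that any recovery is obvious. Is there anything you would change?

Cut the addition to 0.2 mg, a tenth of your lysate protein mass. Your enzyme relies on the lysate's limited partner proteins, and an excess can suppress the overall rate, probably by trapping them in incomplete assemblies. Even 0.5 mg could make functional protein look inactive. The best ratio is not well established, so also run 0.05, 0.1 and 0.4 mg against a vial with none, all with identical lysate. If recovery is absent, reduce the dose further or add equimolar ferredoxin and coupling protein before blaming the tag.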